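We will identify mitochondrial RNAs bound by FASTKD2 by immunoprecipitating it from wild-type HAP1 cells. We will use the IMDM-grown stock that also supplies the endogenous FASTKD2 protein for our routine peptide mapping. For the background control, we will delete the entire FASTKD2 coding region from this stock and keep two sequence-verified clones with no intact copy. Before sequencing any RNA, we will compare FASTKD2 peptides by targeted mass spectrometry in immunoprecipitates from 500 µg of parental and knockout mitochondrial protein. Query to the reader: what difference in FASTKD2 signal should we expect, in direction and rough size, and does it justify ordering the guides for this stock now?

The comparison would disappoint if the parental cells had too little FASTKD2 to detect, since both immunoprecipitates would then read as blank. That possibility is largely excluded, because this very stock supplies endogenous protein for peptide mapping. Expression and detectable peptides are therefore established, and enrichment from 500 µg of mitochondrial protein should provide ample material for a targeted assay with any reasonably efficient antibody.

The opposite failure would be persistent signal in the knockout. Exon skipping and downstream initiation can preserve protein after a frameshift, but neither can operate once the whole coding region is gone. HAP1 cultures do become diploid, yet verifying that no intact copy remains addresses a surviving allele, and inherited protein will be diluted away during clonal expansion. The antibody might capture related FASTK proteins, but these would not yield FASTKD2-specific peptides with the correct retention times and fragment ratios. Carryover or interference could leave a trace, which is unlikely to approach the parental signal.

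A more substantial question is whether the clones can be recovered. FASTKD2 supports mitochondrial ribosome assembly and translation, so its loss may impair respiration and slow growth. However, IMDM supplies abundant glucose and pyruvate, conditions that generally sustain cells with such defects. Any reduction in mitochondrial yield is handled by loading equal protein. Altered mitochondrial transcript levels could matter when interpreting the later RNA enrichment, but they cannot restore FASTKD2 peptides or undermine this comparison.

Expect a clear FASTKD2 signal in the parental immunoprecipitate and background-level signal in both knockout clones, a drop of at least tenfold and plausibly a hundredfold or more. I am highly confident of the direction, while the exact ratio depends on the assay's detection floor. Order the guides for this stock now.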